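Can more replicates rescue a measurement that counts the wrong material? When chemists graft polymer onto dissolved cellulose, free polymer particles can become caught in the product as it precipitates. Infrared analysis counts both trapped and grafted polymer, however often it is repeated. Replication cannot remove an unwanted contribution from a total.

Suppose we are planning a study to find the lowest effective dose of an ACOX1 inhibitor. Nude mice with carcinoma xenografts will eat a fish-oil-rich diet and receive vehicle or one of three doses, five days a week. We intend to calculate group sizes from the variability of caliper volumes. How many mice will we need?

This calculation rests on a composite quantity, which overstates its named component most when little of that component remains. Living cancer stands where the grafted polymer stood, and fluid, necrosis and possibly stroma resemble the trapped particles. Even a large study might therefore dismiss an effective dose. The chemist can spin particles out beforehand, whereas dead tissue must be distinguished under the microscope.

On this diet, ACOX1 inhibition can deplete cancer cells without a detectable size response, apparently because those materials fill the gap. Power the study on viable burden instead, with volume secondary. The size of the hidden effect is not established, so begin with a pilot. For each tumor, multiply drained weight by the non-necrotic, pan-keratin-positive fraction of tissue across at least three whole sections. Treat each mouse as one replicate, and calculate group size from the variance of log burden and the smallest reduction worth detecting.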